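Judge by Petri dishes, and you'd think that the stony seeds of the shrub Cordia need only the hormone gibberellin. Yet in watered soil that treatment fails, while combining it with acid etching and rooting hormone succeeds. Possibly irrigation washes gibberellin away before it enters an unetched seed.

Or rank soil bacteria for their output of iron-binding compounds, feeding them all succinate. An excellent producer may make almost nothing, because it needs a different carbon source, such as glucose. You'd discard one of your best strains.

The mechanisms differ, but each time the choice of test conditions helps pick the winner.

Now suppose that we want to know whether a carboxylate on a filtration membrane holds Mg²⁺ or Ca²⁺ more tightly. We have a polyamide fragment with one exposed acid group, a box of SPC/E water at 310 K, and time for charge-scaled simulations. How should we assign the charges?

One factor for both ions would be our single dish or medium. For acetate, the customary 0.80 suits magnesium but underbinds calcium, probably because bound calcium keeps more charge. That manufactures a magnesium lead of about 3 kJ/mol, and I'd suspect something similar on our membrane.

Growers can look for the highest yield, but we must aim for the measured affinity. So fit each ion separately to acetate, starting magnesium at 0.80 and calcium at 0.85, and scale the partner accordingly. Check an acid resembling your fragment too, since other ligands need their own calibration. Call the membrane selective only if it clearly outdoes that small-molecule baseline.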